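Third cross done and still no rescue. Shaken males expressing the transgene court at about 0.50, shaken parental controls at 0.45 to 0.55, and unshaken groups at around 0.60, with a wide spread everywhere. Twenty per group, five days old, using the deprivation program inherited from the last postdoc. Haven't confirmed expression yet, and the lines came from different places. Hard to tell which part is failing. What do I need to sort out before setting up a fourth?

First establish that you have a deficit to rescue. Your shaken controls are only 0.05 to 0.15 below the unshaken groups, which could easily be noise. If your standard deviation is around 0.25, detecting a 0.10 difference takes about 100 males per group, so these crosses say little about the transgene either way.

I'd work through it in this order:

- Check when the inherited program starts and stops. Shaking for just the 12-hour night can leave morning courtship nearly normal. For a strong deficit, run 16 hours, from lights-off to four hours after lights-on (ZT12 to ZT4).
- Check that it removes sleep. Record shaken and unshaken control males by monitor or video, looking for roughly 90% loss of night sleep and a rebound afterwards in a separate set. If they sleep through it, try a five-second shake at random within every 20 seconds, and confirm that they can still walk and climb.
- Tighten the assay. Isolate males at eclosion, avoid anaesthesia for two days before testing, use uniform target females, and score blind. Test about 30 minutes after stopping the shaker, since long naps can erase the effect, with unshaken males alongside.
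- Confirm expression in parallel. Assuming it's GAL4/UAS, a fluorescent reporter checks the driver, but you need staining or RT-qPCR on the actual progeny to check the transgene.
- Match the backgrounds, since these alone can shift courtship by as much as your effect. Start five or six generations of backcrossing into one stock now. Meanwhile, use each parent crossed to that stock as your controls, and watch eye colour, because white and mini-white dosage affect courtship.

The best schedule may vary with stock, so the quickest deciding experiment is one control genotype, shaken for 16 hours versus unshaken, with about 30 each on two separate days and sleep recorded. If sleep persists, fix the program. If sleep goes but courtship holds, try 24 hours of deprivation or younger males, then another background. If courtship drops, add a group given the same total shaking within just the last eight hours. Much better courtship there points to sleep loss rather than mechanical stress.

Set up the fourth cross once you have confirmed expression and a repeatable drop of about 0.2. Run every genotype shaken and unshaken together, size the groups from your pilot, and test the genotype by treatment interaction, because rescue means a smaller drop.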